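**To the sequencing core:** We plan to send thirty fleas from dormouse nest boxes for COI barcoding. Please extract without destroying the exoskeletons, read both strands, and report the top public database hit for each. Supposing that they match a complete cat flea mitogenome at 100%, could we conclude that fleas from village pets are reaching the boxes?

**Reply:** Our report would give you a name that a stranger assigned to another specimen. Matching cannot test that assignment. If it was wrong, and nobody has deposited the true species correctly, the wrong name comes first with nothing close behind to raise doubt.

This happens in ticks, where the 16S region of the complete mitogenome JN248424.2, labelled *Ixodes ricinus*, is a perfect match for *I. acuminatus*. That doesn't show that any flea record is faulty, or how common such faults are, but it is a reason to check. If a rodent flea had been deposited as a cat flea, you would blame pets for the dormice's own parasites.

Send us a list of the fleas plausible in those boxes, including bird fleas and synonyms, and we'll see which have COI records. Any gaps should be filled from identified vouchers. We'll cut the mitogenome down to your amplicon and place it in a bootstrapped maximum-likelihood tree with your reads and several independent sequences per species. A sound record should sit among independently identified cat fleas. If it stands apart, we'll set it aside pending verification, since it could be either an error or a real lineage. Have the exoskeletons keyed and a second marker read, and report cat fleas only if those agree with the tree.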